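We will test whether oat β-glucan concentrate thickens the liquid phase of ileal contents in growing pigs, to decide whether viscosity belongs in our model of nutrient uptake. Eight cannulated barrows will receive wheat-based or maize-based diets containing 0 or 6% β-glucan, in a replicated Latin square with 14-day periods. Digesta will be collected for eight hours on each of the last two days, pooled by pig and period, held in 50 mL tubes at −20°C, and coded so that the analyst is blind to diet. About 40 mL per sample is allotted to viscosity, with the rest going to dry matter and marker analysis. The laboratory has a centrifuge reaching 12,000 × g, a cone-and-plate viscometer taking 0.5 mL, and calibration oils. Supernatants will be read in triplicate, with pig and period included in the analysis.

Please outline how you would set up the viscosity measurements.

The step that concerns me is storage at −20°C before the liquid phase is separated. Slow freezing concentrates β-glucan between ice crystals, where it can form aggregates that do not redissolve on thawing. Centrifugation would then discard the very polymer that thickened the contents in the pig. Microbial and cereal enzymes could also shorten the chains during an eight-hour collection and again during thawing. Either process could give a thin supernatant indistinguishable from a true lack of effect, or from real degradation in the gut, and viscosity would be wrongly dropped from the model. The size of the loss is uncertain, but it would probably fall hardest on the supplemented diets, so treating all tubes alike would not cancel it. Triplicates and calibration oils would not reveal it either.

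The rest of the design looks sound. Wheat arabinoxylans also raise viscosity, but each cereal has its own unsupplemented control. Twelve days of adaptation make carryover unlikely, the Latin square handles pig and period, and 40 mL should yield ample liquid for three 0.5 mL readings. Because β-glucan solutions can thin with shear, however, readings taken at different speeds could distort the diet comparison.

I would measure viscosity on fresh digesta on the collection days, freezing only the material for dry matter and marker analysis. Take the 40 mL allowance as coded 10 mL portions of freshly voided digesta, at the same early and late times after feeding on both days. Centrifuge each immediately at 12,000 × g for ten minutes and read it promptly in triplicate on the calibrated viscometer at 39°C, using one shear rate that keeps all diets within range. Average the log viscosities by pig and period, then test cereal, β-glucan and their interaction in the planned model. A null result would then be credible evidence about the liquid leaving the ileum.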